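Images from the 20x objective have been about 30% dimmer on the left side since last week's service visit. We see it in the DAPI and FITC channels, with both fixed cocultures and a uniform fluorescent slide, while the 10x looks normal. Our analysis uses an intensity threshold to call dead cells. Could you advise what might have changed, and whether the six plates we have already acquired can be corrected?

My best bet is that the 20x objective, or something specific to it, was disturbed during the service. The uniform slide rules out your samples, and a normal 10x makes the shared light path less likely, since its wider field would usually show that fault more strongly.

First check whether the 20x shading correction was reset or replaced, which takes a minute: image the uniform slide with correction on and off. If the uncorrected image is even, acquire a new reference. If the gradient remains, check that the objective is screwed fully home, the turret clicks into position and no DIC prism or slider is partly inserted, then clean off any oil. Refocus on the left side of a cell sample too, because a different best focus there suggests tilt. If it persists, try the 20x in another turret position. A fault that follows it implicates the objective, while one that disappears implicates the mount. Either way, send the engineer your slide images and ask for a return visit.

The six plates are probably recoverable, provided the left side is in focus and dim cells remain above background. Before adjusting or cleaning anything, capture 10 to 20 fields of the uniform slide per channel with the original settings, plus dark frames. Take the median of the fields, subtract the dark image and normalize to a mean of one. Then subtract the dark image from each experimental image and divide by that channel's reference. If the fault has already changed, BaSiC or CellProfiler can estimate the shading from the plate images.

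Rerun both segmentation and classification, resetting the threshold from your live and killed controls, because the current analysis will miss positive cells on the left. The correction has worked if cell counts and dead fractions agree between left and right in control wells. Otherwise, reimage the fixed plates or analyze only the unaffected region in every well.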